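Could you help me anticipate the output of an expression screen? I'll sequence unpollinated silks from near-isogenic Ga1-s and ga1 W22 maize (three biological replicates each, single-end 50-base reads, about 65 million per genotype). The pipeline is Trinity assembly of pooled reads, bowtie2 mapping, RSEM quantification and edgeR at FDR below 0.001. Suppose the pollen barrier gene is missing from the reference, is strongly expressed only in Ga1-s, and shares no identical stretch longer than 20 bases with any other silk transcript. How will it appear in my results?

The gene must first get from silk to sequence. Freezing and extraction should not selectively remove its RNA, while poly(A) selection, random priming and PCR can skew coverage but are very unlikely to erase an abundant, ordinary mRNA. Using unpollinated silks largely excludes pollen transcripts and loses nothing here, since the gene is already strongly expressed. Its absence from the reference is harmless because Trinity builds the mapping target from the reads themselves. Pooling adds ga1 reads without reducing the number available to assemble it.

One possible side effect of assembly and mapping is that the gene gets merged with a relative or credited with that relative's reads. Trinity, however, uses 25-base k-mers with 24-base overlaps, longer than any shared stretch. Bowtie2 might align a few related reads with mismatches, but those reads have better matches on their own contigs, which RSEM will favour. Hiding the difference would require misassignment on a scale approaching the gene's own strong expression, which is implausible.

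Short, unpaired reads could also leave the transcript fragmented. At an illustrative 100 reads per million, though, it would receive about 6,500 reads, or roughly 200-fold coverage of a 1.5 kb transcript. Even quite uneven coverage should give a long contig, and any separate pieces would show the same expression pattern.

The gene should therefore appear as a nearly full-length Trinity contig, or a few isoforms or fragments, with high counts in all three Ga1-s samples and zero or nearly zero in ga1. It should pass FDR below 0.001 comfortably and rank among the strongest hits. Its fold change will be very large but finite because edgeR adds a small prior count, so the exact value means little. It will have a Trinity identifier and no corresponding reference gene, and a translated homology search will help distinguish it from other introgressed transcripts.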